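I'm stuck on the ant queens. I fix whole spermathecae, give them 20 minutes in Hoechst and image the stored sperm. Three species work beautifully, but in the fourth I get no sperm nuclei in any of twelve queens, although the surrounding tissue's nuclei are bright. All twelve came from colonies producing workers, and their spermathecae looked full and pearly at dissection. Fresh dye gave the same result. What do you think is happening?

My best bet is that the sperm are there, but Hoechst isn't getting through the spermathecal wall. The reservoir has a cuticular lining, which may be thicker or less permeable in this species. The bright nuclei lie outside that barrier, while worker production and pearly contents make twelve empty spermathecae very unlikely.

The quickest test is to tear open one fresh spermatheca in a drop of PBS and spread the contents on a slide. Let the smear dry, fix for 10 minutes in 4% formaldehyde, rinse, and stain with Hoechst at 1 to 5 µg/mL for 20 minutes. Do the same for a species that works, and view both by fluorescence and phase contrast or DIC.

- If the released sperm stain, the wall is the obstacle. Nick it with a fine needle after a brief fixation, so the sperm mass stays together, then finish fixing. Stain overnight at 4 °C in 5 to 10 µg/mL Hoechst 33342 with 0.3 to 0.5% Triton X-100.
- If they stain in smears but nicked organs stay dark, the wall or its tracheae may be blocking the light. Confirm this by washing a stained organ and squashing it in dye-free buffer, where the sperm should be bright immediately. Try a far-red dye such as TO-PRO-3 and clear in glycerol.
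- If sperm are visible but unstained even in smears, unusually compact chromatin may be limiting binding. Try 5 to 10 mM DTT with Triton for 15 to 30 minutes before fixation. This can swell the nuclei, so avoid it for size measurements.

If whole mounts remain difficult, cryosections of 10 to 20 µm bypass the wall and preserve the arrangement of the sperm. For counts alone, disperse the contents in a known volume.

You may not need more queens, since any of the twelve spermathecae you kept can be opened and restained. Once a method works, use it on all four species for quantitative comparisons.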